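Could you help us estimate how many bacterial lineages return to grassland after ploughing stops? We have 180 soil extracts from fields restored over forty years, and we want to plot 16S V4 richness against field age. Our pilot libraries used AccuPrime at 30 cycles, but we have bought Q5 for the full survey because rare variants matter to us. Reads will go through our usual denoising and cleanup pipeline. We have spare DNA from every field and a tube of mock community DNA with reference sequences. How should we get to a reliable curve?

First measure how many chimeras each enzyme makes, before committing the survey to Q5. Chimeras form when an unfinished product primes on a related template, and those that survive cleanup count as extra lineages. Fidelity describes base misincorporation and does not predict this. Q5 can make fewer base errors than AccuPrime yet several times as many chimeras. Denoising removes around nine tenths of base errors, whereas chimera callers miss many chimeras.

1. Amplify the mock and a few extracts from young and old fields with both enzymes, at 30 cycles and at lower numbers such as 20 and 25. Record yields and sequence the products. KAPA HiFi is another promising candidate, although it can give low yields and primer dimers.
2. Generate every possible two-parent chimera from the mock's V4 references. Before any chimera removal, flag reads at least three bases closer to a chimera than to any single reference.
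3. Calculate the chimera percentage as 100 × flagged reads / total reads.
4. Calculate base error rates on the unflagged reads, before and after denoising.
5. Run your routine chimera caller on the same mock data and see what fraction of the flagged reads it catches. Removing few reads may just mean poor detection.
6. Choose the enzyme on chimeras, denoised errors and usable yield. Take the fewest cycles that give enough library, since both artefacts grow with cycling, and establish a new quality baseline if anything changes.

The evidence for particular enzyme rankings is narrow, and buffer and cycling conditions may contribute, so let your own comparison decide. Soil is much more diverse than a mock, and its percentages may differ.

Then prepare all 180 libraries under that one protocol, with the mock on each plate. Denoise, remove detectable chimeras, and plot richness at equal sequencing depth against field age.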